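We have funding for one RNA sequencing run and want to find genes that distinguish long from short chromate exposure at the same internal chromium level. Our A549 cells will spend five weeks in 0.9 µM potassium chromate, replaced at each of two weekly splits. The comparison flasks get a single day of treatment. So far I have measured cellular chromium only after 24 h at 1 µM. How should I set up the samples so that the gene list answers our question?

Most people would project the one-day value upward, since cells trap chromium, and give the short arm a stronger dose. That could fill your list with dose effects. Under continued exposure and passaging, A549 cells may hold only about a third of their first-day level, even when growth slows. Your short arm may need a weaker dose.

Before booking sequencing, run the long treatment for two weeks and check weekly that chromium has levelled off. Keep harvest density, medium volume and time since feeding constant. Divide chromium amount by cell count times mean cell volume, and subtract the untreated value.

Multiply your 1 µM test dose by the ratio of chronic to one-day burden. Expect something near 0.3 µM, although support for that figure is thin and matching density may raise it. Try 0.1, 0.2, 0.3, 0.5 and 1 µM at the long arm's harvest density, then interpolate.

Confirm the match in sister flasks when collecting RNA. Also measure a day after feeding and before the next feed, because expression could reflect an earlier chromium peak.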